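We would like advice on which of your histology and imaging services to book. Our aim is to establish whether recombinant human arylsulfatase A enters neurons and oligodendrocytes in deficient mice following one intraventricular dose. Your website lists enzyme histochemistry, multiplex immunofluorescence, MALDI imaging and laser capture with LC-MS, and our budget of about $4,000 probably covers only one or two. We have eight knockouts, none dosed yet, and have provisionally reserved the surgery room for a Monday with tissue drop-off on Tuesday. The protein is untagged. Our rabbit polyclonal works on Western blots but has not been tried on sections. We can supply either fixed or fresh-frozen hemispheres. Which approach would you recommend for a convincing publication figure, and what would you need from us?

We recommend multiplex immunofluorescence for arylsulfatase A, NeuN, Olig2 and LAMP1, because confocal images can place enzyme within lysosomes of identified cells. Please move Tuesday's drop-off, though, as next-day enzyme may still be largely perivascular. After Monday dosing, collect three mice on Wednesday and three the following Monday, with one vehicle control each time.

Before dosing, send us your antibody and some enzyme so we can test staining on fixed, enzyme-fed cells and any spare knockout sections. We will then need one hemisphere per saline-perfused mouse, fixed overnight in 4% paraformaldehyde and transferred to 30% sucrose. Snap-freeze the other.

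Reserve the remaining budget for another antibody or, failing that, laser capture with LC-MS, although neighbouring vessels can contaminate captures. MALDI better suits a later sulfatide clearance study.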